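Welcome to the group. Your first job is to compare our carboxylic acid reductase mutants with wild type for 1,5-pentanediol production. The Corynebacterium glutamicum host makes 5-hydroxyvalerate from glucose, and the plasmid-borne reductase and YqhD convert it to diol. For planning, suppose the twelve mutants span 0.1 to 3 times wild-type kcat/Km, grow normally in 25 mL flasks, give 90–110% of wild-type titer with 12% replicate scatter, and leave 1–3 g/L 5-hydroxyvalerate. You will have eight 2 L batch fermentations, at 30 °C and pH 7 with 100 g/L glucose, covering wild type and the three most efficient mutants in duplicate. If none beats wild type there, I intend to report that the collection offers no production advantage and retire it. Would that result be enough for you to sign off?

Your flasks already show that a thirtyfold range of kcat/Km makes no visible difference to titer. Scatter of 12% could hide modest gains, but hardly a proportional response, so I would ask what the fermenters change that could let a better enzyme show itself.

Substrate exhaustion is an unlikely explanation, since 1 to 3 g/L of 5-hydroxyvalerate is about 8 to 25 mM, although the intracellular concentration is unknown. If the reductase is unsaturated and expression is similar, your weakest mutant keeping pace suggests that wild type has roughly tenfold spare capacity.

Is spare capacity necessarily harmless? In a flask it may simply sit unused. With controlled pH, better aeration and abundant glucose, the cells may supply acid faster, and a reductase with capacity to spare would pass that increase straight to YqhD as a reactive aldehyde. A weak reductase could cap the flow. Your three most efficient mutants would be the least likely to offer that protection, so their failure could not speak for the slow ones.

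I cannot tell from your numbers whether YqhD would fall behind. The remaining piece is empirical and could not be calculated from the flasks: a reductase with around a tenth of normal efficiency can merely match wild type there and then clearly outproduce it in a fermenter. Less aldehyde damage is the likely but unproven reason, and the evidence is too slight to make slower enzymes a general preference.

I would not sign off until that end of your collection has been tested. Keep wild type in duplicate, and give two runs each to your slowest mutant, your best flask producer and one that fills the largest gap in activity. Record growth and residual acid as well as titer. If the slow strain grows denser and leaves less acid, excess activity becomes the leading explanation.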